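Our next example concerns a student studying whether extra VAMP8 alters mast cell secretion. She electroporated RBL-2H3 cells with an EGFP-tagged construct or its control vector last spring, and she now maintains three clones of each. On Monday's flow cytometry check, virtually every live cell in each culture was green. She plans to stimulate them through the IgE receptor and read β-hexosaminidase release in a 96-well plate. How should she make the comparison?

Whenever an assay pools a whole well, ask how many of its cells express the construct. Two days after a transient electroporation, the answer may be only half. The remainder secrete normally, and the measured effect shrinks by about half. In that setting, provided the plasmid confers neomycin resistance, a day of G418 beginning at 24 hours can enrich the transfectants before the assay.

But this student has established clones, and she has just seen that essentially all their cells express. There is no appreciable negative population to remove. She should run the standard assay, with no additional enrichment.

First, she plates equal numbers of viable cells from all six clones under identical culture conditions and sensitizes them overnight with antigen-specific IgE. Next morning, she washes them into assay buffer. Some wells of each clone receive antigen, while others receive buffer alone to measure spontaneous release.

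After about thirty minutes at 37 °C, she chills the plate, collects the supernatants and lyses the remaining cells in an equal volume of detergent buffer. She incubates matching aliquots with enzyme substrate, stops the reactions while they are still linear, reads the plate and subtracts the blanks.

For each well, she divides the supernatant activity by the sum of the supernatant and lysate activities, then multiplies by one hundred. She checks that the control clones respond well to antigen and that their unstimulated release is low, usually under three percent.

Finally, she repeats the assay on separate days, averages the results for each clone, and compares the three VAMP8 clones with the three controls. Clones can differ for reasons unrelated to the transgene, so she looks for agreement among them and does not count replicate wells as independent samples. She can report the resulting difference and its uncertainty directly, with no allowance for untransfected cells.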